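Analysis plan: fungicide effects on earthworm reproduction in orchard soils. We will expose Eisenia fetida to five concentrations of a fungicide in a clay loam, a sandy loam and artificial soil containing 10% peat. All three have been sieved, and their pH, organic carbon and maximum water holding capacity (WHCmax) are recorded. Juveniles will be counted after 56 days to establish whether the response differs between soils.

All soils will be moistened to the same matric potential. The customary 40–60% of WHCmax suits artificial soil, but fine pores bind water so tightly that the clay loam could be dry enough to suppress breeding.

Triplicate samples, packed as in the vessels, will provide dry bulk density and, after saturation, equilibrium water contents from pF 0 to at least 2.5, where pF = log10(suction in hPa). We will fit a van Genuchten retention curve for each soil. The target will be the artificial soil's pF at 55% of WHCmax, expected near 1.6 (−40 hPa).

Each soil's volumetric content θ at that target gives w = θ × water density/dry bulk density. Added water, including dosing solution, will equal dry mass × (w − existing gravimetric content). Values around 65–80% of WHCmax will be accepted and documented.

Dosing will precede final wetting. After two days, worm-free vessels must be within 10% of target water content. Because this target rests on few soils, we will compare control reproduction before interpreting toxicity.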